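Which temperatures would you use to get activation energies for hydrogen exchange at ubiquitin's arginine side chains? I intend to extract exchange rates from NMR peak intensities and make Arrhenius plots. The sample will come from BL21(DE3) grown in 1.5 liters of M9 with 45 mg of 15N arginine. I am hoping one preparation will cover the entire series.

Fix the sample before choosing temperatures, because faint peaks will give noisy rates and poor slopes. Your recipe works out to 30 mg/L. Ubiquitin made this way carries little label at doses up to about 40 mg/L, while 80–120 mg/L labels most of its arginine. With 45 mg, the first thing to try is about 400 mL at 100 mg/L, despite the smaller harvest. Labs report differing results, so use the spare 5 mg to verify incorporation by mass spectrometry beforehand. Then make that sample and choose temperatures at which its peaks remain measurable.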